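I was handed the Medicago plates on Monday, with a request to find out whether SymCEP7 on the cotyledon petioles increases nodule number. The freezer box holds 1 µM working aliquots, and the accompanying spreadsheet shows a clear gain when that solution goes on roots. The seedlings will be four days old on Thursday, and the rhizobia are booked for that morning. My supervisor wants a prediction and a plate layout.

If I use those aliquots undiluted, I predict fewer and later nodules than with water. Petioles respond positively from 10 pM to 10 nM, and the benefit is already gone at 100 nM. Skipping the root endodermis probably explains the sensitivity, though why excess inhibits is unknown.

So I need seven tenfold doses, 1 pM through 1 µM, plus water. At 24 plants each, that makes 192 seedlings, and as many again for an independent repeat. My positive control is 10 nM, which I must dilute carefully.

I'll use sloped, nitrogen-free plates with the shoots held clear, apply 10 µl, and restore that volume daily for five days without runoff. Dosing starts Thursday, at inoculation. Friday is probably too late, although the evidence is sparse and I'd need a Friday group to check. Any root comparison must start Tuesday morning.

I'll count on days 7, 10 and 14, treating dose as categorical, with two-sided comparisons against water. If nothing improves, I'll look at lower doses before blaming delivery. Finally, promotion should vanish in cra2 mutants, and 10 nM should raise shoot miR2111 precursors at 48 hours only in wild type.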